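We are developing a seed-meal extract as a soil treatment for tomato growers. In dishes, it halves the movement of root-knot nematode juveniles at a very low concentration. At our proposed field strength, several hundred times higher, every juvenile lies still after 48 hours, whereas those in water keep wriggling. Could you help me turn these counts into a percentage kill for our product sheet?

Printing "100% kill" could count living, paralysed nematodes as dead. Juvenile flukes can survive days of stillness at about a thousand times a motility IC50, and your species needs its own check. Neither potency nor complete immobility estimates killing.

For now, report the number moving and state "survival not determined". Then wash treated juveniles and apply a live/dead stain, first validated on untreated and heat-killed nematodes, since their cuticle can exclude dyes. Calculate kill as 100 × confirmed dead / examined, listing ambiguous individuals separately. Claim nematicidal activity only on that evidence.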